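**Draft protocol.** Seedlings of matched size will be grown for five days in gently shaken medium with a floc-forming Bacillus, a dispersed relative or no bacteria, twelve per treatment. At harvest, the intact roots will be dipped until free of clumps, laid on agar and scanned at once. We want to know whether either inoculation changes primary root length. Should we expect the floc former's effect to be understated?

**Comments.** A wash just before measurement can remove more from one group than another, shrinking any signal carried by the lost material. Spinning free cargo away from small vesicle preparations can make a working delivery vehicle seem inert, probably because the vesicles are lost too. Here, dipping may well detach much of the floc former's biofilm, and a bacterial count would then underrate it.

But your outcome is root length. That growth is complete before the first dip, and shedding bacteria cannot undo it. Expect any effect on length to appear at its full size, whichever direction it takes. Proceed as drafted:

1. Dip the roots until they are clear of clumps.
2. Straighten them on agar and scan them beside a ruler.
3. Measure each primary root from base to tip.
4. Compare each inoculated group with the uninoculated seedlings.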